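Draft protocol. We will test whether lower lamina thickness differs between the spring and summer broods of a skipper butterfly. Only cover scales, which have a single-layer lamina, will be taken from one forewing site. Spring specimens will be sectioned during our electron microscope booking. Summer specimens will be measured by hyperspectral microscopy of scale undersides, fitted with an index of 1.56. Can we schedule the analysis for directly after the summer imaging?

Comments. Mixing scale types is the familiar hazard, but sampling only cover scales at one site avoids it.

The difficulty is that the method changes along with the group, and one method reaches its answer through an ideal model. Whenever two routes to a quantity disagree systematically, giving each group its own route makes their disagreement look like a real effect.

Spring thickness would here be seen directly, and summer thickness inferred. Identical broods could then appear different, probably with summer the thicker, or real summer thinning could be hidden.

The grounds for suspicion come from nymphalids, whose lamina peaks and troughs can fall 40–80 nm redward of predictions from sections. Fitted thickness then runs 20–25 nm high. Why is unknown, although tilt and metal coating are not the explanation. Other labs report mixed results, and your species and instrument need their own test, so put a calibration into the schedule before the analysis.

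1. Record spectra of spring scales before sectioning or coating them, covering several thicknesses.
2. Take at least twelve edge-on readings across three scales per specimen.
3. Fit the spectra, allowing for the illumination cone, and estimate one thickness offset.
4. Test it on specimens omitted from the fit, including a few summer ones.
5. If it holds, correct the optical values and compare the broods. If offsets are erratic, investigate first.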